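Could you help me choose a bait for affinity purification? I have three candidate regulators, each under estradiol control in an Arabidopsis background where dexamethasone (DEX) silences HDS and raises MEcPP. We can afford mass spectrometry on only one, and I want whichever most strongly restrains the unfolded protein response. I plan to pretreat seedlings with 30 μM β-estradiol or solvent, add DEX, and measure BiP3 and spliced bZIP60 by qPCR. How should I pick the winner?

The natural first move is to pick the line whose markers fall furthest after estradiol. But expect them to fall in all three, even if every candidate is inert. Estradiol pretreatment dampens these markers in the HDS-silencing parent itself, so you could spend your budget on a protein that does nothing.

1. Grow the parent alongside the three lines, with independent biological replicates.
2. Give every genotype estradiol or matched DMSO, followed by DEX.
3. Score each replicate as Ct(reference) − Ct(marker).
4. Within each genotype, subtract the DMSO mean from the estradiol mean.
5. Subtract the parent's change from each candidate's change. This gives the construct's log2 effect, provided estradiol itself acts equally across lines on that scale.
6. Obtain confidence intervals from the genotype × estradiol interaction contrasts in a two-way ANOVA.

An empty-vector line will show whether an extra drop comes from activating XVE, the estradiol-responsive activator. Choose the candidate with the largest well-supported drop beyond the controls. If all three resemble the parent, hold off on booking the mass spectrometer.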